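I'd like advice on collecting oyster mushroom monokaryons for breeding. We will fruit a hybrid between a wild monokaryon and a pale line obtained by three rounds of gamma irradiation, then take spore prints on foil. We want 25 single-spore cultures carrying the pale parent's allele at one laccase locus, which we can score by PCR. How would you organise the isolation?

Your target is a set number of carriers, and they must come from the viable offspring of a repeatedly mutagenized line. Such treatment can break and rejoin chromosomes, leaving some meiotic products unable to grow. Alleles linked to the trouble become scarce among cultures, even when colonies are chosen without preference.

If your laccase allele is one of them, 50 cultures could leave you well short. I can only suspect this, since your ratio might be even or lean the other way.

Progeny of such parents cannot be assumed to split equally. Trichoderma reesei RutC30 with a CBS999.97 derivative yields only about 27% MAT1-2, probably because of spore death, although that type is enriched among its best producers. You need your own figure, from unselected offspring.

Plate thinly, take every germling including the slow ones, and genotype 50–100 established monokaryons. Divide 25 by the carrier fraction for the average total needed, and budget cautiously with its lower confidence limit. Allow for cultures that fail to establish, and keep spare spores for topping up.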